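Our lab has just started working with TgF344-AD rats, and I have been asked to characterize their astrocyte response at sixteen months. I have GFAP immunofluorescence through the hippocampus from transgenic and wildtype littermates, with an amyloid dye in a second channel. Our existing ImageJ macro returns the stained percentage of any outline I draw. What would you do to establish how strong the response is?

Filter each thresholded GFAP mask by object size, so that every subregion gets a value for large clusters alongside its value for all staining. The two can move in opposite directions. Plaques become ringed with GFAP-rich astrocytes while more distant cells may lose the protein, and in amyloid mice this can pull the hippocampus-wide percentage under the wildtype level. Your macro alone would then suggest that there was no gliosis.

Mouse findings vary, with increases more usual, and the pattern may not carry over to rats. Test it in your animals as follows.

1. Select seven or eight anatomically matched levels per rat. Draw the full hippocampus, then the dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, as a single layer can depart from the field containing it.
2. Set the spatial scale, make the images 8-bit, and threshold them all identically. Save the stained area for each outline.
3. Choose a minimum particle size on trial images. The mouse value of 1400 µm², for 40 µm sections at 10×, is only a first guess. You want to exclude most single rat astrocytes and preserve obvious clusters. Fix the value before any group comparison.
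4. Run Analyze Particles from that minimum to Infinity, accepting any circularity and showing Masks. Do not apply watershed or fill holes. Measure the surviving area in the same outlines.
5. Add up areas across each rat's sections. Total coverage is 100 times stained area over outlined area, and clustered coverage is 100 times surviving area over outlined area.
6. Test genotype on both in each region, with litter in the model and a multiplicity correction.
7. View the masks over the originals and rerun with nearby settings. Some wildtype signal will survive because normal cells touch, but extensive networks mean the threshold and size need revisiting.

If clustered coverage rises while the total stays level or falls, the response is probably focal. Consult your amyloid channel before describing it as plaque-associated.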